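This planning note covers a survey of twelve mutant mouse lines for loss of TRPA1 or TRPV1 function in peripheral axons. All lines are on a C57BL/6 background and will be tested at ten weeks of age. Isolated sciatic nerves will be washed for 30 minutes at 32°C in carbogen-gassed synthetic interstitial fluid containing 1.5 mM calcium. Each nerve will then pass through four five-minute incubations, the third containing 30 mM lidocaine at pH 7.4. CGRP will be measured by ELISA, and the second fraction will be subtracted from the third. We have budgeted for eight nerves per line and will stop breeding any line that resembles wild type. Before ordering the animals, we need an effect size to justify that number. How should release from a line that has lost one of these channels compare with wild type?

It is tempting to expect a large fall, since lidocaine at millimolar concentrations activates both TRPV1 and TRPA1, and calcium entry through either can release CGRP. But that prediction requires each channel to carry a share of the response that the other cannot replace, and we have not measured that in these nerves.

We can set some worries aside. Sodium channel block should not prevent release, because calcium entering through TRP channels needs no action potentials. External calcium is present, pH 7.4 excludes acid activation, and 32°C is below the usual heat threshold of TRPV1. Subtracting the second fraction handles differences in basal release.

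The overlap between the channels is harder to dismiss. They largely occupy the same peptidergic fibres, and 30 mM is a strong stimulus, so either channel alone might drive nearly full release. At that concentration, lidocaine might also mobilise stored calcium or disturb membranes independently of both. A line completely lacking one channel could therefore look normal, with tight error bars, and we would stop breeding exactly what we wanted to find. More nerves would not fix that.

So we should expect anything from a partial reduction to no detectable change with lidocaine, and we cannot honestly justify eight nerves on that basis. Even a clear reduction would not tell us which channel was affected.

We should keep the four incubations but replace lidocaine with separate stimuli, giving one nerve from each mouse about 0.3 µM capsaicin for TRPV1 and the other about 100 µM allyl isothiocyanate for TRPA1, low enough to limit TRPV1 activation. Complete loss of a channel should then remove most of the corresponding response. We can be very confident of that for capsaicin and somewhat less so for allyl isothiocyanate.

Before the main order, we should run a small wild-type pilot with and without the respective selective antagonists, which will supply the effect size and variance. We should then calculate numbers in mice, remembering that eight nerves now give only four animals per stimulus.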